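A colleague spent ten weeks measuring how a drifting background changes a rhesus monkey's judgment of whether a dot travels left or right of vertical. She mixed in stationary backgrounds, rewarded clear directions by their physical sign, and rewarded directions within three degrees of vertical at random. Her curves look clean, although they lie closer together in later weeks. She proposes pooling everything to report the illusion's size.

Pooling would probably understate it. Outside the random band, the illusion produced mostly one-sided errors, so the monkey profited from adopting an opposing criterion for each background. Always or never paying inside the band would preserve that incentive.

Repeat with rewards that follow perception. After each trial, fit all backgrounds jointly, using informative priors, with each curve's midpoint equal to a shared decision bias plus a perceptual shift, zero for stationary backgrounds. Score choices against that shift alone. Prefer a fresh animal, since this fit would mistake established compensation for perception.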